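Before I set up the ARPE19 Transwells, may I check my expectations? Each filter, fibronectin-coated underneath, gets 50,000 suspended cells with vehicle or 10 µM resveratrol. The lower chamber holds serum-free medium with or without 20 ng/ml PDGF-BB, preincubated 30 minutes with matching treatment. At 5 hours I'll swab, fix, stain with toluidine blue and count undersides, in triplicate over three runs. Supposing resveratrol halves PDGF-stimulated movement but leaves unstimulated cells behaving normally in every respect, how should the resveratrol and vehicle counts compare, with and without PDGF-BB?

To be counted, a cell has to settle, attach, cross a pore and stay on the underside through swabbing and staining, so I want to know what else could change along that route. My first thought is that resveratrol meets these cells in suspension and might weaken their attachment to fibronectin, which would look like reduced migration. To explain the result, it would have to remove a sizeable fraction of the cells. But unstimulated cells are taken to behave normally in every respect, which includes attachment and survival, and the pair without PDGF-BB would expose a general defect. An effect confined to PDGF-enhanced adhesion remains conceivable, but that would be part of inhibiting the PDGF response. Solvent, swab, fixative and stain are shared between arms, and I see no reason for them to remove or hide treated cells selectively.

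The coating does more than hold cells, since fibronectin on the underside also draws them through. I therefore expect a real baseline without PDGF-BB. That reduces the fold stimulation, but it would erase the difference only if most cells crossed regardless, which is unlikely in five hours. The PDGF gradient will weaken through the pores, though a protein diffuses slowly enough that a useful gradient should remain, and equally so in both arms. Five hours is also too short for proliferation to contribute much.

I would expect resveratrol and vehicle counts to be about equal without PDGF-BB. With it, vehicle should give the highest count, and resveratrol should fall roughly halfway between that and baseline, taking the halving to apply to the PDGF-induced increment. For illustration, if both baselines are 40 cells per field and PDGF-BB gives 120, adding resveratrol should give about 80. I would run it as planned and calculate inhibition after subtracting each matching baseline.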